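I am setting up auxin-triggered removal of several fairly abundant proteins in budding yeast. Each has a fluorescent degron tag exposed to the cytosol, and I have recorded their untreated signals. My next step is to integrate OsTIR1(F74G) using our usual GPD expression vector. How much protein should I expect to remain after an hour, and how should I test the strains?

Swap GPD for ADH1 before you integrate. The moderate promoter already makes enough receptor. The very strong one brings no benefit, and it can increase degradation in untreated cells while leaving more protein after treatment. Evidence for that penalty covers few targets, so include a GPD strain if you want its size for yours.

Give growing cultures 0.5 µM adamantyl-auxin and read them at 0, 15, 30, 60, 90 and 120 minutes. Subtract the signal of untagged cells from every reading. Divide each corrected value by the time-zero value to get the fraction remaining. For basal loss, divide the time-zero value by that of a tagged strain without receptor and subtract the result from one.

With ADH1, targets around the 80th to 90th abundance percentile can be about 90% gone at half an hour and over 95% gone at one hour. Those in the top 5% may take two hours or more, and the most abundant may never clear. If depletion disappoints, compare ADH1 with the weaker RNR1 before adding receptor.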